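It is easy to mistake the band of stallion sperm above a 40% layer of density medium for healthy cells alone. In fact, dead and DNA-fragmented sperm float there too, and only a lighter layer separates them. Reaching the expected position shows just that something has the one property being sorted.

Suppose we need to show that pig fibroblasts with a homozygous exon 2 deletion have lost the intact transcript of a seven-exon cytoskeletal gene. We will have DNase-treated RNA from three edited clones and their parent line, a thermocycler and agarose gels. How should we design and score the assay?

Scoring RT-PCR by band position would likewise group everything of one length. The unwanted companion here could come from a retrocopy, a spliced mRNA lodged elsewhere in the genome. If transcribed with both primer sites, it makes a true knockout look positive despite clean no-RT controls. That is established for mouse Rap1a and needs checking for this pig gene. Unlike the sperm, such products may coincide exactly, so discriminate by sequence.

1. Search the available pig assemblies with the spliced mRNA for intronless matches.
2. Design intron-spanning primers, one in exon 2, and try them on genomic DNA. A cDNA-sized product suggests a copy.
3. If copies exist, place the primers' 3' ends on parent-specific bases.
4. Run both genotypes with no-RT controls. Clone any knockout band, sequence several inserts and assign them to loci before judging the edit.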